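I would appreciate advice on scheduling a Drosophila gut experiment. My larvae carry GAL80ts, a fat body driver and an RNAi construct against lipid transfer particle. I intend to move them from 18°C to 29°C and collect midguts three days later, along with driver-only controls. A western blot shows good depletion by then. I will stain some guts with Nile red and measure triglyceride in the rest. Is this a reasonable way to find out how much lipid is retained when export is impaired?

Yes, keep the three-day induction. The case that calls for a much earlier harvest is dominant-negative dynamin in enterocytes. There, droplet loading is strong at about 6 hours and has largely faded by 24, possibly because prolonged inhibition also interferes with uptake. Your construct depletes lipid transfer particle itself and does not target dynamin. That kind of block gives sustained retention, as does depletion of lipophorin or microsomal triglyceride transfer protein. Cutting the induction to a few hours would only risk sampling before the existing protein had run down.

Shift both genotypes together on the same food and collect them at the time your blot supports. Match their developmental stages as closely as you can, since impaired lipid transport can slow growth. Dissect several independent pools, removing any attached fat body. Use spare guts to estimate total triglyceride and set the amount of internal standard, then normalise your measurements to polar lipid. If triglyceride exceeds the control level and the stained guts show large droplets, you can interpret that as retention from impaired export.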